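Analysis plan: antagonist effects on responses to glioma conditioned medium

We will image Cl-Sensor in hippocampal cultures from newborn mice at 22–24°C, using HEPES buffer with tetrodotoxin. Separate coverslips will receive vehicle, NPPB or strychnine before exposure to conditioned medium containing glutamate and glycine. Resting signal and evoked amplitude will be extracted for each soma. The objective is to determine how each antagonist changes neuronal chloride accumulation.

Tests will be two-sided, since testing only for inhibition would miss known effects: in this preparation, NPPB elevates resting signal and strychnine amplifies the evoked response.

Any treatment producing an increase will be repeated in gluconate-substituted solutions containing 8 mM chloride before being classed as artifactual. We expect this to remove the NPPB elevation, on the slender basis of a few cells lacking pH data. Persistent increases will undergo pH and optical testing. Increases lost on substitution will enter the primary analysis as probable chloride gains.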